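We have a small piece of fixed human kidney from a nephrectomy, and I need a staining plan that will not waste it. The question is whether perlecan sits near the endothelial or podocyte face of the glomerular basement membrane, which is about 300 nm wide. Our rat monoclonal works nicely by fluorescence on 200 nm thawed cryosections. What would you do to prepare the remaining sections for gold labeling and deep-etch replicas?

I would put unconjugated goat anti-rat IgG between your primary and a 12 nm gold anti-goat conjugate. Going straight to gold anti-rat risks spending your tissue on nearly blank replicas. Dense matrix seems to hinder gold conjugates much more than fluorescent antibodies, and the intervening antibody may provide extra, reachable binding sites.

Refix in 4% paraformaldehyde for 20 minutes, rinse, and quench with 50 mM glycine in PBS. Block with 2% IgG-free BSA/PBS, never goat serum, and then apply the primary, each overnight at 4°C. At room temperature, try the bridge for two to three hours at your usual fluorescent secondary concentration, with three 20-minute PBS washes before and after. Give the gold two hours at about 1:15 in blocking buffer, wash three times for 10 minutes, and fix with 2% glutaraldehyde.

Experience with this is limited, so reserve sections for two-layer, no-primary and no-bridge counts. You should be able to distinguish the two faces, but the longer linkage rules out trusting differences of 10–20 nm.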